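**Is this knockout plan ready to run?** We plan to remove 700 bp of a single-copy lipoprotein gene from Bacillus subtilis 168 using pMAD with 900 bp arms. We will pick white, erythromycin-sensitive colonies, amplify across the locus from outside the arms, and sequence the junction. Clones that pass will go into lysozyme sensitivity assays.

**Best answer:** Your tests each examine one location or one marker, but "knockout" is a claim about the whole genome. Showing that something has left its usual place cannot show that it is nowhere else.

Here, sequencing covers the native locus, and color and sensitivity cover the vector. A copy of your gene elsewhere could pass unnoticed. If expressed, it could keep lysozyme resistance normal, and you would wrongly dismiss the gene.

Some B. subtilis clones do acquire such a copy during pMAD deletion, even from a single-copy parent. How and how often are unknown. Before the assays, confirm backbone loss by PCR in several purified candidates, and add a PCR with both primers inside the deleted 700 bp. Include parental DNA, a no-template control, and an unrelated locus amplified from each candidate. Accept only clones that lack the internal product while those controls behave.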